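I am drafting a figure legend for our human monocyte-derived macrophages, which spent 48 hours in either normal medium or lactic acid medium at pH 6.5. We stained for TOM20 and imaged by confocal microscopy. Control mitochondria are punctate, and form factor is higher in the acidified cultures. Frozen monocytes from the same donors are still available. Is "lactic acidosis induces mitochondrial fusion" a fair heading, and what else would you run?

Use "mitochondria become less circular" until you have size data, because your heading could be backwards. Puncta score near the minimum of 1. A punctum touching a bud a quarter of its diameter scores about 1.5, as does a short rod, and confocal imaging can miss the neck.

The deciding experiment is transmission electron microscopy. Thaw cells from several donors, repeat the exposure, and fix for both microscopes at 48 hours. Measure maximum Feret diameter, the longest distance across a profile, for roughly 100–150 mitochondria in each medium. Plot the distributions and the donor means. Also revisit the raw TOM20 images to see which shapes scored highly.

If acidified cells have smaller profiles, write "consistent with fragmentation." Membrane potential, autophagic flux and mitochondrial DNA copy number can then help you assess mitophagy. If profiles are longer and tubules are continuous, describe elongation. Neither outcome measures how often fusion occurs, which takes live recordings.

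Higher scores can accompany smaller mitochondria in this setting, but the evidence is thin and the budding is inferred, so let your own measurements choose the heading.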